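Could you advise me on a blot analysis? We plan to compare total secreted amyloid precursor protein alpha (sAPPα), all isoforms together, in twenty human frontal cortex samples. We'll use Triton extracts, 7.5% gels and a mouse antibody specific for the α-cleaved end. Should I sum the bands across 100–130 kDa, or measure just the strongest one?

Summing a size range assumes that everything detected there belongs in your answer. That fails when unwanted relatives both migrate nearby and bind the antibody. It is a real problem with antibodies to APP's Kunitz (KPI) domain, which can detect an unidentified band near 100 kDa in cortex, as well as uncleaved APP within the band above it. With those, you would measure only the upper band and make no claim about secretion.

Your antibody, however, needs an end that exists only after α-cleavage. Full-length APP in the Triton extract goes unseen.

So sum the bands. The upper one comes from KPI-containing isoforms and the lower from APP695, and you want both. Subtract background, normalise as usual, and report total sAPPα.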